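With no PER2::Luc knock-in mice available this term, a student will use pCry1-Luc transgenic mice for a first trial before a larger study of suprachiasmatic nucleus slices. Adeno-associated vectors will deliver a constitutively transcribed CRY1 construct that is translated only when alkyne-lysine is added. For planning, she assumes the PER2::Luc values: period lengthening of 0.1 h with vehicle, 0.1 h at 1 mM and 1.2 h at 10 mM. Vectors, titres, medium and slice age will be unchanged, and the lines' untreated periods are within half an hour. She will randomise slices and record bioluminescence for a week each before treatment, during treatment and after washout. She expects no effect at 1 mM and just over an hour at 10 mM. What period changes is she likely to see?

Bioluminescence period reports the speed of the slice's clock, so two passive reporters should give the same answer. The planning values transfer if the reporters are passive and the clocks respond equally to extra CRY1.

Vectors, titres, medium and slice age are matched, so CRY1 production at each dose should be similar. Vehicle and washout recordings cover drift. Added CRY1 will repress the Cry1 promoter and may dim the signal, but dimming alone does not change period while peaks remain measurable.

The reporters, however, are not both passive. The pCry1-Luc transgene leaves PER2 native, whereas the knock-in replaces it with a luciferase fusion. PER2 binds CRY1 directly and governs its localisation, stability and action on CLOCK–BMAL1. The planning values therefore describe CRY1 titrated against an altered binding partner. Similar untreated periods do not dispose of this difference, because clocks can run at the same speed with different capacities to absorb extra repressor.

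The direction depends on what the fusion does. The knock-in tends to lengthen period, which is consistent with a more persistent PER2. A larger or longer-lived PER2 pool would accommodate more added CRY1 before an excess remained to prolong repression. The flat response at 1 mM followed by lengthening at 10 mM fits such buffering, although weak translation at 1 mM could also explain it. With native PER2, the same CRY1 supply should exceed that capacity sooner. This is a mechanistic expectation and cannot supply exact values.

She should therefore expect little change with vehicle, but plausibly detectable lengthening at 1 mM and more than 1.2 h at 10 mM, largely reversing on washout. The trial should go ahead with 1 mM treated as a potentially active dose, and the larger study should be sized from the resulting pCry1-Luc values.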